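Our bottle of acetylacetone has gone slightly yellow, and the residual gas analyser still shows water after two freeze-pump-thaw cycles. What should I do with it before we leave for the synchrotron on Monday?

Order a fresh bottle of at least 99% purity if it can arrive in time, and dry some of the old stock as a backup. Slight yellowing is common and usually comes from traces of less volatile products, so the bottle is probably usable. The water remains because freeze-pump-thaw removes air, while water freezes with the sample.

First compare the m/z 18 signal with the sample valve closed and open. If it barely changes, the water is chamber background. If it rises, repeat with the sample tube shut off and only the inlet line open, since a wet line needs warming and pumping overnight. Peaks at 28 and 32 in roughly a 4:1 ratio point to air.

If the sample is wet, stand 20 mL over 1 to 2 g of anhydrous magnesium sulfate for an hour or two, then filter. Distil under dry nitrogen, discard the first 10% or so, where the water concentrates, and collect at about 138 to 140 °C, leaving the yellow residue. If you have a vacuum line, a room temperature transfer into a cold trap is gentler and removes the colour, though it separates water poorly. Avoid basic drying agents and prolonged contact with molecular sieves, which can react with it. Work in a fume hood, as it is flammable and toxic by inhalation.

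Pack it under nitrogen in two or three small glass containers with PTFE seals, kept cool and dark, so that one accident cannot end the run. Check the transport rules, since delivery straight to the facility may be easier.

At the beamline, do three freeze-pump-thaw cycles, pump briefly on the liquid, and let vapour flow for about half an hour, because it can displace water from the tubing. Then look for water's sharp photoelectron line at 12.62 eV. If a little persists, record pure water with the same settings and subtract it, particularly for oxygen edge work.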